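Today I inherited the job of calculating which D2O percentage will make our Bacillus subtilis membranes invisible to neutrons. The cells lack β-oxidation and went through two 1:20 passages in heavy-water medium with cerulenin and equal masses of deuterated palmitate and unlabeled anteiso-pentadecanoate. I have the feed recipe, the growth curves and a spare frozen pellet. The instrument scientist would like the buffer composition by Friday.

My answer depends on which chains are really in those membranes, and the recipe cannot tell me. Cells choose their own ratio of the supplied acids. More seriously, two passages may have left native chains behind. The nominal 0.25% carryover presumes an immediate, total halt to synthesis, whereas adaptation and clearance may take five to eight passages. That range has little evidence behind it and gives me no correction for passage two.

I will therefore convert the pellet's fatty acids to methyl esters and get each species' abundance and deuteration by GC/MS. The chain region's scattering length density is Σ(x·b)/Σ(x·V), where x is measured mole fraction, b is scattering length and V is chain volume. I can then interpolate between H2O and D2O to match it.

If native chains exceed our tolerance, we must regrow, profiling every passage until they are low enough. Each round needs an unfed cerulenin control, which should not grow. Should the analysis miss Friday, I will report two passages with unknown native content and withhold a firm buffer value.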